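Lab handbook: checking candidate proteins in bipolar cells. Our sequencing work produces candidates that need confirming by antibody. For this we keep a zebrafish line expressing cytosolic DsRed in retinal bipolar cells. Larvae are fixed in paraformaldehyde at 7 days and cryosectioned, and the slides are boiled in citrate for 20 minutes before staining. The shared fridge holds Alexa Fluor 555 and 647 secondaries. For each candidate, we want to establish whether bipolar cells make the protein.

1. Choose the 647 secondary by default. DsRed overlaps 555 dyes and can withstand boiling that quenches GFP, as can YFP. An apparent 555 stain in bipolar cells may be nothing but reporter.

2. Photograph unstained sections before and after your exact treatment, at the exposure you will use for staining. Experience varies between labs and covers few lines, so check ours yourself.

3. Compare them with a treated non-transgenic sibling. This shows how much glow is ordinary autofluorescence.

4. Keep the 555 channel as the bipolar marker in all rounds unless the two match after treatment. Do not count on lithium borohydride to clear it, because DsRed can survive that too.

5. Cut the no-primary control from DsRed fish. Wild-type tissue has no reporter to reveal.

6. Confirm a candidate only when it appears in far-red, or in non-transgenic tissue, and vanishes without primary. Even filling of the cell proves nothing, since cytosolic DsRed looks the same.

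7. Mark older 555 results in bipolar cells as undetermined. Signal in DsRed-negative cells may stand if the antibody is validated.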